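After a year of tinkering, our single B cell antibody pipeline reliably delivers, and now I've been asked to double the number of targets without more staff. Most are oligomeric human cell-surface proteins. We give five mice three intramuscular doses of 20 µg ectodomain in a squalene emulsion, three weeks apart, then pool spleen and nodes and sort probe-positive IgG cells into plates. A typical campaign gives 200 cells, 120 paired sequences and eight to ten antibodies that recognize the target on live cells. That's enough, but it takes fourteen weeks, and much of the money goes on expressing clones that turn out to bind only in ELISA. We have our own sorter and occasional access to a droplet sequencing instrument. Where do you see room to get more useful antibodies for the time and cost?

The biggest gain is probably in the immunogen. Soluble ectodomains expose surfaces that are hidden on cells, so I'd immunize with mRNA-LNP encoding the full-length membrane protein.

1. Give 5 to 10 µg intramuscularly on days 0 and 21, including any obligate partner subunits, and harvest around day 28 to 35. This saves up to three weeks. DNA electroporation is cheaper but usually needs more doses.
2. Test sera on transfected versus parental cells and sort the best two or three mice. Reserve a third dose for weak responses.
3. Sort with properly assembled oligomer in two colors, excluding cells that bind an unrelated protein with the same tags and oligomerization domain.
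4. Screen before cloning. Transfect linear PCR expression cassettes into 293 cells in 96-well plates, then test day 3 supernatants on live cells. Only scale up the hits.
5. Batch targets with shared harvest days. Droplet sequencing pays when you can pool several hashtagged campaigns, but gene synthesis adds cost, so plates remain sensible for 200 cells.

Start the decoy and supernatant screen now, since both work with your current immunizations. Then compare mRNA with protein on one previous target, scoring distinct live-cell-binding lineages per dollar. Raising your hit rate from about 8% to 25% would give you ten antibodies from 40 clones.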